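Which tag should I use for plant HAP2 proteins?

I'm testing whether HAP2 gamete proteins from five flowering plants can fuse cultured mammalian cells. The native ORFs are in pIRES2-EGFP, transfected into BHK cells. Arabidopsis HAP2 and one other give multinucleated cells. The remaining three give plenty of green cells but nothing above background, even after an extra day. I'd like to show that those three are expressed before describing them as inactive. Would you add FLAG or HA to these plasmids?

Best answer:

Tagging the reporter construct is the customary next move, but it keeps one possible cause of your negatives and adds another. A downstream IRES-GFP can make a weak, untagged fusogen look inactive, and even a short tag can disturb its abundance, location or activity. You could get a band on a blot and still reach the wrong conclusion.

**First retest the three ORFs untagged, with the IRES-GFP removed.** Put the other two in that same plain backbone so that you can compare all five, and base your calls on this set.

Green cells don't settle the matter, because GFP is translated separately from HAP2. Nor does Arabidopsis, which may have activity to spare. The cassette might push expression below a fusion threshold, but the cause is unknown and the evidence is qualitative. Running both formats side by side will tell you whether it matters for your proteins.

Check transfection with a GFP plasmid in sister wells. If you prefer to mix it in, verify that your weakest positive still fuses. Add a highly transfectable line such as 293T, and run empty vector and a known fusogen in both lines. Disregard negatives wherever that fusogen fails.

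Stain nuclei and F-actin, then score how often syncytia occur and how large they are. Average two diameter measurements on each of at least 30 syncytia from four wells per active construct. Use Kruskal-Wallis followed by Dunn's tests.

After that, use tags to look at protein expression and location, and your IRES plasmids as evidence of transcript. Trust each only after comparing it with its own plain version at matched times, say 18 and 48 hours.

If the formats disagree repeatedly, write "fusogenic with construct-dependent detection." If nothing works, write "no detectable fusion under these conditions" and look into expression and surface delivery.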